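When can I trust the bottom half of a ratio? Today's reading offers two warnings.

Calcium imagers divide Fura-2 fluorescence excited at one wavelength by that at another, hoping to cancel fading. Yet the two signals can fade unequally. If the ratio sinks as a result, a cell's response looks smaller and its recovery quicker than they really are.

Skin researchers irradiate one side of a mouse's ear and compare it with the other. But the unlit side loses deep melanin, nobody knows why, so the tanning looks exaggerated. Separate, unirradiated animals are needed to show what each side has done.

Each time, the supposed anchor is itself affected by the experiment.

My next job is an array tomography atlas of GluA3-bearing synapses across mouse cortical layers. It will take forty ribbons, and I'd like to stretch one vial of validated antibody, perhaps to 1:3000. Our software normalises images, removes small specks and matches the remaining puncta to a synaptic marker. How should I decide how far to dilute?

My instinct is to watch the proportion of puncta that are synaptic. But my anchor would be the total punctum count, which depends on the antibody just as the unlit skin depends on the irradiation. The analogy doesn't give me the direction. That is a known fact about this method: both counts fall roughly in step, as though Fura-2's two signals faded equally. Such cancellation helps a calcium imager, but fading detection is precisely what I need to see. My atlas could omit most of its synapses with no warning.

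So I need no drift correction, only a denominator that stays put. The proportion holds roughly steady over a hundredfold dilution while synapses per volume drop two- to eightfold. I'll pilot 1:25, 1:125, 1:625 and 1:3125 in one layer at one cutoff, and stop diluting where density starts to fall, even if that means buying another vial. The proportion can guide me if I must choose between GluA3 antibodies.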